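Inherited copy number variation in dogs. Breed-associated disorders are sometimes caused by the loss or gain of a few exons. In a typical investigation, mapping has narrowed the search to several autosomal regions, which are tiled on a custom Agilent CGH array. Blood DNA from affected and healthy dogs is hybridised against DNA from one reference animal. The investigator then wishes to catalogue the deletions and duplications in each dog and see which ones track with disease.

Where the reference has two copies, a dog with one should read near −1 on the log2 scale, and a dog with three near +0.58. Technical drift seldom moves probes so far, which makes height a useful test of a call. The ADM-2 score blends height with length, allowing broad drift to beat a short, real deletion. Moving its threshold from 6 to 8 thus buys little precision and can forfeit half the true variants.

Use 6, leave Fuzzy Zero off, and apply centralization and GC correction. Collect intervals as short as two probes with an absolute mean above 0.3. The essential step is to discard those in which fewer than a third of probes attain +0.5 or −0.8, requiring two in a three-probe interval. Review all tiled regions by eye with another observer, and validate promising variants by qPCR.

Support for these exact numbers is slim, particularly outside human samples. Test them against small, established canine variants, relaxing them if ratios are compressed. Tumours and mosaic animals need different criteria, since their real shifts are shallow.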